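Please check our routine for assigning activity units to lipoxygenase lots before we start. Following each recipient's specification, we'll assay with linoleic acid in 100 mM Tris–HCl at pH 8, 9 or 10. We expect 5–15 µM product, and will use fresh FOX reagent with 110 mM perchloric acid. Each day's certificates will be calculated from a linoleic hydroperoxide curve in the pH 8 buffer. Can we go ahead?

The weaker-acid reagent's short linear range is the obvious concern, but your expected concentrations are below its limit of roughly 20–35 µM for cumene hydroperoxide.

The weak point is that you will issue absolute values for samples in three solutions after calibrating in just one. A slope describes the analyte together with its surroundings. When those surroundings affect the response, transferring the slope puts the same proportional error into every result, however well the replicates agree.

With your reagent, cumene hydroperoxide slopes differ by about one and a half times across these Tris buffers. The evidence is limited, and the size for your product needs measuring, but lots certified at pH 9 or 10 may carry the wrong units. If the response rises with pH, as it does with the stronger reagent, you would overstate their activity and recipients would add too little enzyme.

More acid won't fix this. FOX remains sensitive to sample buffer and pH at 440 mM, where the spread in Tris is about twofold, and the cause is unknown. Amend the routine to include standards and a blank at every pH used that day, made from the reaction buffer batches at 100 mM. Mix 30 µL with 150 µL of reagent, read at 570 nm after 15 minutes, and divide each control-subtracted absorbance by its matching linear slope. Before issuing certificates, confirm that a known product concentration reads correctly in each buffer.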